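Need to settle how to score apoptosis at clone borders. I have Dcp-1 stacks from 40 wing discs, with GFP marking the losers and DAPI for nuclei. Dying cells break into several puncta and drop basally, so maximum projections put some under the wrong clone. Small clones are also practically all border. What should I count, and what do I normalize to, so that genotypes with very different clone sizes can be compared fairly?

Count dying loser cells per total loser cells in the border zone, which corrects for small clones being mostly border.

1. Score blind in the stacks, counting each Dcp-1 cluster around one pyknotic nucleus or group of nuclear fragments as one cell.
2. Assign corpses by their own GFP, and tally ambiguous basal debris separately.
3. Define the border as two cell diameters inward from the clone edge, and score interiors separately where they exist.
4. Pool counts within each disc, use discs as replicates, and check the result within matched clone size bins.

Death in nearby GFP-negative tissue gives you an internal baseline. If fragments are too crowded to resolve, use the Dcp-1-positive fraction of border GFP volume, with one thresholding rule throughout.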